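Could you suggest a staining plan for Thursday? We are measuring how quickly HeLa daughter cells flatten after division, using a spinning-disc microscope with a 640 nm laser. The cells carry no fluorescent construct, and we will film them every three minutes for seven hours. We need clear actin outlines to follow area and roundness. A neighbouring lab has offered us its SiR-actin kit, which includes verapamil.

Get SiR-XActin for this job. Add 1 µM to the medium about two hours before filming, keep the cells at 37°C, and use neither verapamil nor a wash. It binds weakly and labels HeLa cells evenly. The borrowed stain stabilises filaments and can cause blebs and clumps after six hours at only 100 nM, or blebs within an hour alongside verapamil, which would distort your flattening curves. Since this advice rests on the developers' observations, first run a nine-hour pilot and compare shapes with solvent-only cells in transmitted light.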